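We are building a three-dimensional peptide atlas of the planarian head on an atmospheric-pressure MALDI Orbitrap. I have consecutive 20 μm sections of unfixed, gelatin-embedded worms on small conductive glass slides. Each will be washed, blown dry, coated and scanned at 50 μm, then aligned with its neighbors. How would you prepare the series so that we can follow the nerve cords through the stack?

Move every slide straight from its isopropanol wash into an isopropanol-filled critical point dryer, without letting the surface dry. Blowing these sections dry can fracture them, and a crack that differs from slice to slice will spoil alignment or resemble a break in a nerve cord. Your analyzer cannot recover anatomy lost beforehand. A desiccator is no cure, because the likely culprit is capillary pressure, which persists however slowly liquid evaporates. Supercritical CO₂ leaves without forming a meniscus.

Wash for 10 s in ice-cold 150 mM ammonium acetate and 30 s in pure isopropanol. Once the slides are loaded, admit liquid CO₂ gently and purge for at least 4 min, until no alcohol remains. Spend 4 min above 1200 psi and 31 °C, lower the pressure gradually to 550 psi with the chamber warm, and vent. Then coat the slides.

The benefit has not been quantified, and some tissue may still be lost. Try spare sections on your glass first, checking photographs for new fractures and confirming that known neuropeptides stay over the ganglia.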